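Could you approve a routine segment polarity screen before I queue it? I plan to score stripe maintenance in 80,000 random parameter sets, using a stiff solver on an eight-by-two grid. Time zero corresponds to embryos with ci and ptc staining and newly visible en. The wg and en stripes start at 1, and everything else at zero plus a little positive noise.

Your starting state leaves nearly empty some pools that are stocked in the animal. Filling such pools takes time, and a network with feedback can commit to a different fate while it waits. Slight noise won't expose this, because every jittered run has essentially the same deficit.

The staining tells you that ci and ptc are already active, yet your cells meet WG with almost none of the Ci-derived repressor CN. Some will turn on en and never turn it off. You would report a fragile network, with perhaps a sixth of the successes that a realistic background allows.

Make one change before queuing: give each parameter set its own equilibrated background. In a single cell lacking EN and HH, solve for the levels at which ci, CI, CN, ptc and PTC stop changing. Use a root finder, since oscillations can make the end of a preliminary run misleading. Copy these levels everywhere outside the en stripes, including the wg cells. Keep your present start as a second arm on the same 80,000 sets, and report the two fractions together.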